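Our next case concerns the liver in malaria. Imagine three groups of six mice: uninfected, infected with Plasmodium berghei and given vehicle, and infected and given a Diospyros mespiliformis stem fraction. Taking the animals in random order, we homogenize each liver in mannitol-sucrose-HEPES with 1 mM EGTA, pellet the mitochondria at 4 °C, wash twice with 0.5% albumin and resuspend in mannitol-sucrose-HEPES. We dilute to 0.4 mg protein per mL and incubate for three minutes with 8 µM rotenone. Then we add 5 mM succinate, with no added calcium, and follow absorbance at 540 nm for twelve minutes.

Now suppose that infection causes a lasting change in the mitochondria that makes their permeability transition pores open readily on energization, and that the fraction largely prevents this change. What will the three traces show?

What are we measuring at 540 nm? It is mostly light scattering. When pores open, mannitol and sucrose enter the matrix, water follows, and the swollen mitochondria scatter less, so absorbance falls.

Infected liver also contains hemozoin, which can pellet with mitochondria and contribute absorbance. Could it imitate or hide swelling? It should mainly add a steady offset, since fine crystals are unlikely to settle much in twelve minutes and have no reason to respond to succinate. It could shrink a percentage change, so we should compare absolute falls from each starting value.

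We might also worry that EGTA and albumin wash away the triggers, calcium and fatty acids. That would matter if the effect depended on carrying those triggers over from the liver. But we have supposed a lasting change in the mitochondria themselves, and the final suspension has no EGTA to bind trace calcium. Succinate feeds complex II, so rotenone does not prevent energization. Without the proposed change, we would expect all three traces to stay nearly flat.

Under our supposition, then, the uninfected trace stays almost level, with perhaps a slight drift. The infected vehicle trace falls clearly after succinate, possibly following a short lag, and may level off as the susceptible mitochondria finish swelling. The fraction-treated trace falls much less and lies close to the uninfected one. Suppression of the fall by cyclosporin A would confirm that it comes from the pore.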